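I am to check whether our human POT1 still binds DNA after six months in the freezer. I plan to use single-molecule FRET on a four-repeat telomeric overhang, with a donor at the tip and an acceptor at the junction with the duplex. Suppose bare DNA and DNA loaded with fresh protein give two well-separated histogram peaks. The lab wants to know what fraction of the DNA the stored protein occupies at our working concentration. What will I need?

If I were asking how much the overhang moves, I would need more than this. With human POT1 on four repeats, pooled histograms look static despite fluctuating traces, and an acceptor 4.5 base pairs inside the duplex roughly doubles the largest upward swings. But my job is counting bound DNA, and separate peaks already give me that. Bigger swings would add nothing. I will keep the junction label, pool the molecules, and report the bound peak's area divided by the combined area of the bound and bare peaks.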